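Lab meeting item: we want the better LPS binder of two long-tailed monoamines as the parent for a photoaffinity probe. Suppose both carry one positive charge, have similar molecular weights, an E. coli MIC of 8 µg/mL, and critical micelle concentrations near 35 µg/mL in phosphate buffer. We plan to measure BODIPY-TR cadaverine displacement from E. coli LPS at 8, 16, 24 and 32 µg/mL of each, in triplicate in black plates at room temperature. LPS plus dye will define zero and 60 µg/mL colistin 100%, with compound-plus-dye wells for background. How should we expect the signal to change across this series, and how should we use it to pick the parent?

BODIPY-TR cadaverine is quenched when bound to LPS, so displacement should raise fluorescence. The simple expectation is a rise from 8 to 32 µg/mL, with the better binder rising earlier, although a singly charged amine may remain well below the colistin reference.

Similar molecular weights make equal mass concentrations a fair comparison, and equal charge removes a gross electrostatic difference. The matching MICs say little about affinity, since killing also depends on uptake and membrane disruption. Direct fluorescence or quenching by either compound is covered by the compound-plus-dye wells.

Those wells, however, lack LPS, and this matters for long-tailed cations. The quoted critical micelle concentrations describe each compound alone. An anionic amphiphile such as LPS concentrates oppositely charged surfactants and can form mixed aggregates with them well below those values. Staying under 35 µg/mL therefore does not exclude aggregation in the test wells. Mixed aggregates could brighten the dye by dispersing it in a hydrophobic environment, or dim it by recapturing it or precipitating. Neither the background wells nor the fixed LPS-plus-dye zero reproduces that altered state, and colistin need not restructure LPS in the same way.

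The signal may consequently rise and then flatten, fall or overshoot the colistin value. The direction cannot be predicted from these facts, and matching micelle concentrations do not guarantee matching behaviour with LPS. The effect is most likely at 24 and 32 µg/mL, but even 8 µg/mL is tens of micromolar for a typical compound of this kind, so the whole series could be affected.

Choosing the compound with the largest signal thus risks selecting for detergent behaviour. The series should be extended downward, to about 0.25 µg/mL, and the compounds ranked on the initial rising portion. That ranking should be confirmed by a dye-free binding measurement, such as calorimetry at low concentration, before a parent is committed to synthesis.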